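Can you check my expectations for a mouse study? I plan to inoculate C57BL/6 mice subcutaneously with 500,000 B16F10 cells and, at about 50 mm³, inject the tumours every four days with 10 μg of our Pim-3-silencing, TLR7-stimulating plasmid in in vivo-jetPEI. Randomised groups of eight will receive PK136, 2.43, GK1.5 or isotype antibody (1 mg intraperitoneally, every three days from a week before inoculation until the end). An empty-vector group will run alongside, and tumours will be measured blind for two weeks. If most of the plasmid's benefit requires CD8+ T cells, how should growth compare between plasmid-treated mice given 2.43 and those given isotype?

I'll start with what 2.43 does besides removing CD8 T cells during therapy. Because it is given before inoculation, it also removes any natural CD8 restraint on the tumour, which could speed growth regardless of the plasmid. But B16F10 is poorly immunogenic, and treatment starts at a matched size, so I expect that effect to be small beside the loss of a substantial treatment benefit. The antibody can also affect CD8α-bearing dendritic cells, which slightly limits attribution but pushes in the same direction.

Next I wonder about the antibody load, since repeated 1 mg doses of rat IgG are several times the usual amount. They could occupy Fc receptors, carry endotoxin or provoke anti-rat antibodies. A matched rat IgG2b isotype shares most of those effects. To erase the comparison, they would have to abolish the therapy or let CD8 cells return, and neither seems likely with clean antibody and continued dosing. I would confirm depletion by staining CD8β, because bound 2.43 can mask CD8α.

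Finally, jetPEI and bacterial plasmid DNA can cause local toxicity and innate stimulation of their own. Both groups receive them equally, so they can't by themselves explain a gap, and the empty vector, formulated identically, shows their contribution.

If most of the benefit requires CD8 T cells, I expect tumours in plasmid-treated mice given 2.43 to grow clearly faster than those given isotype, with the curves separating over the two weeks. The isotype group should stay suppressed, while the 2.43 group should approach the empty-vector curve. It may remain somewhat below that curve, because Pim-3 silencing and NK activity can still act, and such a residual benefit would fit the hypothesis.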